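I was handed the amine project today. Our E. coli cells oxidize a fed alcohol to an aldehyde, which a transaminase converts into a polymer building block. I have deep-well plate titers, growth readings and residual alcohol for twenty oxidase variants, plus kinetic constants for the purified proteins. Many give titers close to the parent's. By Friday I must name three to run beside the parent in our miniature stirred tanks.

These numbers come from wells with limited oxygen, where the oxidase probably runs gently enough for the transaminase to keep pace. In an aerated tank, that same oxidase could flood the cells with aldehyde. Damaged cells would leave alcohol unused, and I might wrongly conclude that I need more speed. A far weaker oxidase could finish ahead.

So I will let the plates eliminate only poor growers and titers clearly below the parent's replicate scatter. Unused alcohol will not count against anything. Next I will order the survivors by v = kcat × S/(Km + S), trying several plausible internal alcohol concentrations for S and cross-checking with kcat/Km.

My first pick is the slowest survivor, since an ordinary ranking would never advance it. My second is the top plate producer, and my third fills the largest hole in the activity range.

I need time courses of amine, alcohol and biomass, ideally with aldehyde too. I have little evidence that slow will win here. If it does, I will check whether lowering parent expression also helps, then repeat the run and try fed-batch.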